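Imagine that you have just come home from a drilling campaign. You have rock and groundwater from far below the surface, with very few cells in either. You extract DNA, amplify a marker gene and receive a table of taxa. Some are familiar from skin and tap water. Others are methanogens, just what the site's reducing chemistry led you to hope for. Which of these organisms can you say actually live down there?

The tempting answer is to cross out the published contaminant genera and keep the rest. But ask how those lists were made. They came mostly from surveys of bacteria, so they say little about archaea, and archaea, even methanogens, turn up in extraction blanks. A stray methanogen passes the filter and fits your chemistry beautifully. It even grows in importance, because removing a fraction f of reads multiplies what remains by 1/(1 − f). Remove half, and its share doubles.

Here is what to do, and the first two steps matter most. First, sequence your own field blanks, drilling water, extraction blanks and no-template reactions, even when the gel looks empty. Second, give them every primer set you gave the samples. A blank tested only for bacteria tells you nothing about methanogens.

Third, before filtering, look up each important variant in the controls at single-nucleotide resolution. How many reads does it have, and in how many tubes? A match in laboratory blanks points toward the bench, while a match only in field controls points toward sampling.

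Fourth, pause before deleting. Aerosols and barcode errors can carry real sequences into blanks, so look for a neighboring or co-sequenced sample full of that variant. Look at the listed genera too, because reads under about 97% identity to references may be residents with the wrong name.

Fifth, get a second opinion from something like SourceTracker, with controls as sources. Its unknown category may still hide contaminants, so back up key taxa with fresh extractions, genomes or cultures.

Finally, choose your words. Say "probable resident" for a recurring variant absent from suitable controls, and "possible contaminant" for one comparably represented in them. Without controls, say "origin unresolved," and sequence any reagents left from the same lots. We do not know how often methanogens enter blanks, or from where, so you have to look in yours.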